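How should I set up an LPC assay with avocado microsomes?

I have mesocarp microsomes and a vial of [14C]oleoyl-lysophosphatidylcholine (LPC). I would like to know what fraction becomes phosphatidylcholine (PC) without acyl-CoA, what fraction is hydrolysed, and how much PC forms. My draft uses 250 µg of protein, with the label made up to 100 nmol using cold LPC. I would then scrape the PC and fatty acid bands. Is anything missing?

The main omission is a measurement of how much LPC your microsomes already contain. You propose 400 nmol/mg, whereas safflower membranes hold around 14. Flooding membranes can turn an assay that mostly makes PC into one that mostly releases fatty acid.

Isolate avocado LPC by TLC and quantify its methyl esters by GC against an internal standard. Work out the nmol per tube, E, and choose your addition, A, at or just below it. Leaving out most of the cold LPC will preserve your signal. Follow the reaction for about 15 minutes at 30 °C. Support for the dose effect is limited and may not extend to avocado, so compare 0.5E, E, 2E and 5E.

Scrape diacylglycerol too, after resolving it with a neutral lipid solvent. Its label probably passed through PC, so discarding it understates transacylation. If T is PC plus diacylglycerol dpm and H is fatty acid dpm, your fraction is T/(T + H). Assuming added and native LPC behave alike, nmol PC is about T/(2S), where S = stock dpm/nmol × A/(A + E).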